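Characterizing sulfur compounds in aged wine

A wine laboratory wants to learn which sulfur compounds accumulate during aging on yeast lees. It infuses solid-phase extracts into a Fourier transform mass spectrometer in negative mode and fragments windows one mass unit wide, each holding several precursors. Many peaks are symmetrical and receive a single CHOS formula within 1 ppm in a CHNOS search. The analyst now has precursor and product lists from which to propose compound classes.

Test the formulas first. Peak width is m/R, so at m/z 350 and resolving power 350,000, ions within about 1 mDa merge. An apparent CHOS peak can therefore include ions containing P, Cl or F. Keeping only fragments that are subformulas of the precursor erases the evidence and may inflate the sulfur signal.

Recalibrate on CO₂ and H₂O losses, retaining unassigned peaks. For every singly charged pair in a window, subtract the measured product m/z from the measured precursor m/z. Match these differences, initially within ±0.2 mDa, against a large list of negative-mode reference losses that includes phosphorus and halogens. Before filtering anything, separate the matches that fit each formula from those that contradict it.

Estimate chance matching with decoy losses and several tolerances. Where P, Cl or F losses recur above chance, mark the peak as possibly mixed or misassigned, reassign it with those elements, and seek confirmation from higher resolution or isotopologues. A ³⁴S peak does not exclude companion ions. The limited evidence comes from dissolved organic matter, so the frequency of such overlaps in wine is unknown.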